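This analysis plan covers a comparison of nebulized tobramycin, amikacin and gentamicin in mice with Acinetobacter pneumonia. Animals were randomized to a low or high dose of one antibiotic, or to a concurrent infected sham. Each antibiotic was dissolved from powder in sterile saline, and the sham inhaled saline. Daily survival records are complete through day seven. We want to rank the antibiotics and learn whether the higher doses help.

**Choice of control.** A shared vehicle can mislead when water-soluble drugs are put into DMSO to match a poorly soluble candidate. The solvent may change their benefit differently at each dose, which a sham cannot show. Here every drug was dissolved directly in saline, with no cosolvent. The single saline sham is the correct control, and no further arms are needed.

**Primary estimate.** For each drug and dose, we will calculate benefit as the proportion of treated mice alive on day seven minus that proportion in the sham, with a 95% confidence interval. Animals euthanized at humane endpoints will count as deaths.

**Dose and ranking.** We will plot Kaplan–Meier curves and use log-rank tests to compare doses within each drug and drugs within each dose level, applying the Holm adjustment. Where intervals for the differences are wide, we will report the order as unresolved.

**Interpretation.** All three antibiotics will enter one ranking. If survival falls at a higher dose, we will investigate how well that drug solution is tolerated.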